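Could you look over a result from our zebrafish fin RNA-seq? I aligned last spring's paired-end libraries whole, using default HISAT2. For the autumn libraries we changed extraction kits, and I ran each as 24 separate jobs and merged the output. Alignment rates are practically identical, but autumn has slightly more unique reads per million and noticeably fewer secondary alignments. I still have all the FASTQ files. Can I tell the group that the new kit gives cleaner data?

Splitting alone could produce that pattern. HISAT2 learns splice sites as it runs, and these seem mainly to add alternative placements. Each job learns fewer, so some multimapped reads look unique. Unique counts can rise a percent or two and secondary alignments can fall about a tenth, while alignment rate barely moves.

Those sizes rest on limited human evidence, so realign one autumn library whole. For both counts, calculate 100 × (merged − unsplit) / unsplit to measure what splitting contributed. Then align both seasons the same way before judging the kit.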